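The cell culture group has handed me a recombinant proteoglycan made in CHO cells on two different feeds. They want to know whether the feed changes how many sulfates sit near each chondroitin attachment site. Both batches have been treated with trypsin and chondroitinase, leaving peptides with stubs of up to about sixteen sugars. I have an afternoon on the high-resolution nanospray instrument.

My instinct is to run each batch twice, positive for peptides and negative for sulfates. But where would the sulfates actually fall off? They go extensively in the collision cell, while a gentle source appears to leave most attached. One positive run per batch should therefore answer both questions, and negative spectra would add little peptide information.

I'll keep the spray around 1.8 kV and let HCD name the peptide, treating the glycan as a neutral loss. The count must come from MS1, since fragments could make both batches look unsulfated. I'll take the neutral monoisotopic mass and remove the peptide, other modifications, adducts, 993.2809 for the unsaturated hexasaccharide, and 379.1115 per additional disaccharide. Dividing by 79.9568 should give a whole number, with the composition fitting within 10 ppm. Phosphate would inflate that number, so I'll look for phosphoxylose at peptide plus 212.0086.

Limited loss is not zero loss, and it is supported on only one setup. Before crediting the feed, I'll overlay neighboring sulfation states. Separated peaks support real glycoforms, whereas identical profiles suggest I should soften the source and treat counts as minimums.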